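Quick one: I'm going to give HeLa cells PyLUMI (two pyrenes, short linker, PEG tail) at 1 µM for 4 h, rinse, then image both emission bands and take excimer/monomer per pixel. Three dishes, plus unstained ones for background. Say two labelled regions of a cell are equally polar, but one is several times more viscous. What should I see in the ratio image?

An excited pyrene either emits on its own, at roughly 375 to 420 nm, or meets a second pyrene and emits as an excimer, in a broad band near 480 nm. With the two on a short linker, the balance depends on how readily they come together within the excited lifetime. Polar surroundings encourage the hydrophobic rings to sit close, while viscous surroundings slow the movement needed to stack them. Your regions are equally polar, so viscosity is what separates them.

Uneven uptake would matter if the probe became concentrated enough for separate molecules to form excimers. But each pyrene already has a tethered partner at an effective concentration of roughly millimolar or more, so with 1 µM loading, differences in the amount of probe should largely divide out.

You should see a lower excimer/monomer ratio in the more viscous region, with relatively more monomer emission, and a higher ratio in the more fluid one. The fold change in ratio needn't equal the fold change in viscosity, since that depends on the probe's response curve.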